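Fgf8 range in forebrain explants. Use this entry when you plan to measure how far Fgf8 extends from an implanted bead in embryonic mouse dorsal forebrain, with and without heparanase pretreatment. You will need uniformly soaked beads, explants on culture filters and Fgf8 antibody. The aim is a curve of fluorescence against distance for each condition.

1. Fix separate explants at one, two and four hours, with conditions in parallel. Treated gradients begin above control, then nearly vanish.
2. Stain everything together and use one unsaturated exposure, so intensities are comparable.
3. Measure a thin band at each bead's outer edge, subtracting background, before masking. Treated beads alone lose about half their signal by four hours.
4. Flag times when bead differences exceed explant scatter. Report the depletion, since source and tissue effects are inseparable there.
5. Ascribe differences in spread to the tissue only at unflagged times.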